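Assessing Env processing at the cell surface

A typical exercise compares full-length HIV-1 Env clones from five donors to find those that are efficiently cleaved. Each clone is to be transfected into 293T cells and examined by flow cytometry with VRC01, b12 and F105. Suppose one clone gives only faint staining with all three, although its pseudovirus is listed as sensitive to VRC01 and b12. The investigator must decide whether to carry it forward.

Measure expression with an antibody outside the CD4 binding site, such as 2G12 or PGT121, whose epitope the clone carries. Then assess PGT151 and F105 individually against this marker. Strong binding of the first and weak binding of the second indirectly support cleavage. The customary VRC01/F105 ratio is uninformative when both signals approach background, and neutralization does not guarantee staining. JRCSF, for example, is abundant on transfected 293T cells and behaves as efficiently cleaved, yet scarcely stains with VRC01 or b12, which both neutralize its pseudovirus. The faint clone is therefore carried forward for these measurements.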